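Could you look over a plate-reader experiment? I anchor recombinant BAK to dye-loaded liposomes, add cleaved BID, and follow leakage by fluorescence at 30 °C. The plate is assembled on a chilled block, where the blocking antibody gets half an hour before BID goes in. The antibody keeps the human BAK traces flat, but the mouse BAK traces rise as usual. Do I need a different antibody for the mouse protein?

You may not. Mouse BAK could bind the antibody slowly, perhaps because a loop must move off the epitope, and so leave the chilled block mostly free. In the reader, BID then outruns the antibody, and leaked dye cannot be recalled. Your flat human traces do not rule this out.

1. Prepare two plates, each carrying both proteins. Hold one cold and the other at 30 °C with antibody for 30 minutes, and only then add BID. Treat this duration as a first guess.
2. Include equally warmed wells without BID, with and without antibody. If warming alone makes the liposomes leak substantially, this approach is unsuitable.
3. Run native gel shifts on aliquots taken before BID addition. More complex should accompany less leakage.
4. If protection is partial, lengthen the warm step until binding levels off, and then increase the antibody, keeping it in excess over BAK.

Decide about a replacement after reading the warmed plate, and record the pre-incubation temperature with your conclusion.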